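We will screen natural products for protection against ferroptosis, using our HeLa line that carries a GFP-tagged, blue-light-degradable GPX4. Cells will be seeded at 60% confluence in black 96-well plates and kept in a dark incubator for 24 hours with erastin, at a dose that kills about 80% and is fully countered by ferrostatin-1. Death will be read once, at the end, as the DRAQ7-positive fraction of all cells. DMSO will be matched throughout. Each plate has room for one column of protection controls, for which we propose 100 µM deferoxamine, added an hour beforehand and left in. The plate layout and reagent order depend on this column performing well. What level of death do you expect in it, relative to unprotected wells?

Erastin kills about 80% of these cells and ferrostatin-1 fully prevents it, so the death to be blocked depends on lipid peroxidation. Deferoxamine removes the iron that drives that chemistry. It enters cells slowly, largely by endocytosis, but erastin needs hours to drain glutathione. An hour's head start followed by continuous exposure to 100 µM should be enough, and ordinary medium contains far too little iron to saturate it.

The degradable GPX4 could make the challenge harsher, but the plates stay dark, so the enzyme should remain in place. Blue light during a single final read would come too late to cause much killing.

DRAQ7 reports a leaky membrane around accessible DNA, whatever caused the leak. Cells killed by iron starvation would therefore look just like unprotected ones, which is the main way this column could disappoint. Over 25 hours, however, I expect this dose mostly to stall DNA synthesis and induce a hypoxia-like response in HeLa cells. Substantial apoptosis seems more likely on the second or third day. Arrested cells still exclude the dye, and because the result is a fraction of the cells present, slower growth will not masquerade as death as it could in an ATP assay.

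Could the signal be imitated or hidden optically? Iron-loaded deferoxamine absorbs mainly in the blue, and GFP emits in the green, both well away from this far-red dye. Dead cells floating out of focus could lower the measured fraction, but that would mainly affect the unprotected wells, and is unlikely to erase so large a difference. Crowding can also blunt erastin, though I see no reason to doubt the stated kill at this seeding density.

I expect roughly 5 to 15% DRAQ7-positive cells in the deferoxamine column against about 80% in unprotected wells, so around a fifth as much death or less, at or slightly above the vehicle baseline. The wells will probably hold fewer cells than untreated ones. I am quite confident of strong protection, less so of the exact percentage, and I would keep the layout and reagent order as proposed.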